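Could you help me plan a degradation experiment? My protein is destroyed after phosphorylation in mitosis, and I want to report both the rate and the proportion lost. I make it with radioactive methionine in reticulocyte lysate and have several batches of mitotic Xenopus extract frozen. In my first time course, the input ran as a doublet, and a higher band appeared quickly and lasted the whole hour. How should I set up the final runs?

Run a dephosphorylated portion of your translation beside an untreated one. Lysate kinases may already have modified your protein, hastening its conversion in extract to a hyperphosphorylated form that resists destruction. Direct addition alone would then understate the proportion that can be degraded.

Treat one portion with agarose-bound alkaline phosphatase for 30 minutes at 37°C, titrating the beads until only the fastest band remains. Avoid soluble enzyme, which would follow the substrate into the extract. Include a mock incubation with plain beads. Put every portion through a desalting spin column (about 6 kDa cutoff, in 20 mM Tris-HCl, pH 7.5) to remove beads and free label.

Add 2 µL of each, with similar radioactivity and equal lysate content, to 18 µL of one extract at 25°C. Collect 2 µL samples from zero to about an hour, and divide the summed bands by their starting sum. If the bias is present, treated protein will reach the top band later and disappear more completely. Support comes from a single transcription factor, so repeat across your extracts and drop the treatment if the preparations agree.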